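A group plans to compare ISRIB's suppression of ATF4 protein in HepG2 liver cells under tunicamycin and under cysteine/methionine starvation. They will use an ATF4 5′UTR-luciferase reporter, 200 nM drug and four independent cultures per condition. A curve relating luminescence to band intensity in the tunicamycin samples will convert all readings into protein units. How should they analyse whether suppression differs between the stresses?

Model answer. Any statistical test would inherit the assumption that a conversion fitted under one treatment holds under another. Such conversions can fail when the new treatment narrows the surrogate's range, or changes the real quantity by routes that bypass the surrogate. Replication then only makes the wrong estimate more precise.

Here the curve would translate baseline luminescence into baseline ATF4, whatever the starved cells contained. The group could overestimate suppression and miss a real difference between stresses.

In HEK293T cells, the two readouts agree under tunicamycin, yet during this starvation ISRIB eliminates reporter induction while leaving part of the protein response. Weak reporter induction may be one reason. Whether HepG2 cells do likewise needs checking.

The group should drop the shared curve and collect blots and luminescence at one time point, for both stresses and unstressed cells, with and without drug. For each stress and readout, they should calculate (S − I)/(S − U), where S is stressed, I is stressed plus ISRIB and U is unstressed. They should flag estimates whose denominator approaches replicate noise, and compare the stresses using the blot values.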